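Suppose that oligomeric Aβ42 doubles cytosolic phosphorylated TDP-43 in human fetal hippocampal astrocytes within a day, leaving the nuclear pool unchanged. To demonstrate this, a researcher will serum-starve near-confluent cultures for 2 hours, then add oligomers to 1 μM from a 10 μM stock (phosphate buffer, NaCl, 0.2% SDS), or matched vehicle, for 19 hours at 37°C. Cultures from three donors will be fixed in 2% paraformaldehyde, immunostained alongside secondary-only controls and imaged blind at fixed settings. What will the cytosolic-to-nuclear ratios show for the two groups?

I first wonder whether the oligomers could injure cells enough to redistribute TDP-43. Astrocytes generally tolerate 1 μM Aβ42 for a day, so I doubt the peptide itself would cause enough death to dominate. But I also need to count what comes with it.

Going from 10 μM to 1 μM is only a tenfold dilution, leaving 0.02% SDS, or about 0.7 mM. Cultured cells typically suffer substantial toxicity at roughly 0.005 to 0.01% over a day, and these starved cultures apparently have no serum albumin to bind the detergent. A micromolar peptide cannot sequester much of it either. Over 19 hours, I expect permeabilisation, loss of cytosolic protein and extensive detachment. Matching the vehicle exposes both groups to this damage, but cannot preserve the response being measured.

So I don't expect the doubled ratio, even if the biology is true. Both groups will probably contain few intact cells, with erratic ratios from residual nuclei and debris and no interpretable difference. I would remove the SDS and confirm that the oligomers persist, or use a detergent-free preparation, then check membrane integrity and cell counts in vehicle against medium alone before repeating the comparison.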